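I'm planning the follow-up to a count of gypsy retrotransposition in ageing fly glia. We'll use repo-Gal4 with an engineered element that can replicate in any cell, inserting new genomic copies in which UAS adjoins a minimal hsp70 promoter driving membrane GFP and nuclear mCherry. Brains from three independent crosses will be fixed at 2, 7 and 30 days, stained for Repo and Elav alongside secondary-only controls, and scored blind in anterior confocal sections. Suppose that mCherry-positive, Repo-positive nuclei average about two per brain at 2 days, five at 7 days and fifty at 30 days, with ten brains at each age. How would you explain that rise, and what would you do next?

The best explanation is that gypsy replicates in adult glia and that labelled cells accumulate with age, probably faster as silencing weakens. Next I would confirm the dependence on reverse transcription and test whether changing silencing shifts the curve.

An integrated reporter is permanent, so each count reflects past events in surviving cells. Your numbers imply roughly 0.6 newly labelled nuclei per day between days 2 and 7, and about two per day thereafter. The tenfold rise from day 7 therefore reflects both elapsed time and an apparent threefold increase in rate. The acceleration is the less certain part, because the early counts are small.

A new copy could land beside an enhancer and express without Gal4, since the element can replicate in any cell. That would not change this result. You identify glia by Repo staining, so a labelled neuron never enters the count. A Repo-positive cell already has Gal4 and would report the new copy anyway, and an enhancer-driven copy is still a real retrotransposition event. Only a suitable minority of insertion sites would behave this way in any case.

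For the follow-up, age flies carrying a primer-binding-site mutant reporter alongside those with the intact element, or feed reverse transcriptase inhibitors from eclosion. The mutation should nearly abolish labelling, and effective drug treatment should flatten the adult rise. Then weaken small-RNA silencing, for example by knocking down Ago2 in glia, which should bring the rise forward if that pathway is restraining gypsy.

Add time points at about 14 and 21 days to define the curve, and measure endogenous gypsy RNA at the same ages. Keep the blind scoring, express counts relative to all Repo-positive nuclei in matched sections, and analyse them with a negative binomial model, using the brain as the unit and accounting for cross.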